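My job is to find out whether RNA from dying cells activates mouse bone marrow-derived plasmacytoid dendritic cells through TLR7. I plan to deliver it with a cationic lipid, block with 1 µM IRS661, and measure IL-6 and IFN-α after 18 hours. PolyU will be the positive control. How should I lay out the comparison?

I'll want a dummy oligo beside the blocker, which means that my reference will be a treatment too. A molecule chosen for lacking one activity can have another, and subtraction would credit that to the blocker.

I remember PIR3.5, the "inactive" partner of the kinase inhibitor IPA-3. For unknown reasons it kills more cells than the inhibitor in certain leukaemia cultures, making it useless there as background.

My equivalent would be the conventional 15-mer. If it lifts IL-6, the IRS661 wells will look suppressed, and I could blame TLR7 for a response that doesn't need it. And it can: at 1 µM it induces both cytokines unaided and raises polyU-driven IL-6, while hardly moving agonist-driven IFN-α. That rests on one laboratory, but these are the same cells.

So I'll order two scrambles of IRS661, fully phosphorothioated 20-mers without the 5′ inhibitory motif, CpGs or guanine runs. Each goes in at 1 µM beside vehicle and antagonist, with medium, lipid alone and each complexed RNA. I'll keep one only if it neither raises nor lowers either cytokine.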